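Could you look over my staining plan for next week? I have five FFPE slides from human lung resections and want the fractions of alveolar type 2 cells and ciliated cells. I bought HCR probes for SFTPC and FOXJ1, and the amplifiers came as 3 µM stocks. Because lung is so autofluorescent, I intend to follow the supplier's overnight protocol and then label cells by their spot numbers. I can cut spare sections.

Keep the overnight step, but try a tenth of the usual hairpin. Given that long, 60 nM can generate signal unrelated to your RNA and push negative cells over your cutoff. Stopping early would sacrifice brightness that you need in lung.

Use the spares first. Stain neighboring sections at 6, 20 and 60 nM, pairing each with a section that receives no probes. Adopt the lowest dose at which recognizable type 2 and ciliated cells remain detectable. This pilot matters because the benefit of 6 nM comes from one laboratory's experience and has not been quantified.

If 6 nM holds up, your five slides need 1 µL of each of the four hairpins. Heat them separately at 95 °C for 90 seconds, cool for 30 minutes in darkness, and add them to 496 µL of amplification buffer. Leave 100 µL on each slide for 12 to 16 hours, coverslipped and dark, at room temperature.

When scoring, exclude cells that glow in a dye-free channel. SFTPC is abundant, so report integrated intensity wherever its spots fuse.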